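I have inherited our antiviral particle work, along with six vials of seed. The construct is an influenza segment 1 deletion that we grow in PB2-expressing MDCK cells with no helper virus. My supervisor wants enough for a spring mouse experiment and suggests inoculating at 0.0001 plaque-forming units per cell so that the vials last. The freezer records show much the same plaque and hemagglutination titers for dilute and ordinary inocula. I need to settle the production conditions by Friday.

What do those records actually count? My cells make PB2, so a particle should need no defective interfering (DI) segment to grow or form a plaque. At 0.0001, nearly every cell infected at the start gets one particle. Any particle missing the segment founds a lineage without it, with little early co-infection to put it back. I could fill the freezer with normal-titer material that suppresses virus over ten times less well.

So I will run 0.1, 0.01, 0.001 and 0.0001 side by side. Each gets harvested at its own plaque peak, since activity decays afterward.

On the released particles I will do RT-qPCR with a primer spanning the deletion junction, plus assays for segments 5 and 8. The number I want is DI copies / ((segment 5 copies + segment 8 copies) / 2). If 5 and 8 agree while that number drops, I will suspect loss. I need replicates, as both qPCR and plaque counts can wander by 40–50%. I will also check every segment for new deletions by RT-PCR, though a clean gel cannot tell me that each particle has the DI segment.

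The deciding test is interference in ordinary MDCK cells, using equal volumes of each batch and a challenge-only control. I will include a challenge multiplicity of 0.01, because at 10 good and poor batches can look alike. I will plaque the output on ordinary cells, since hemagglutination would also pick up defective progeny.

I will pick the strongest suppressor, with RNA and titer as support. RNA alone could steer me to 0.1, which can be rich in it yet less potent. My first guess is 0.01, but the evidence is narrow, 0.001 may do as well, and the segment-free particles are only inferred. New seed or a larger vessel means repeating all this. For the mice, I must remember that MDCK assays with trypsin largely miss interferon-mediated protection.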